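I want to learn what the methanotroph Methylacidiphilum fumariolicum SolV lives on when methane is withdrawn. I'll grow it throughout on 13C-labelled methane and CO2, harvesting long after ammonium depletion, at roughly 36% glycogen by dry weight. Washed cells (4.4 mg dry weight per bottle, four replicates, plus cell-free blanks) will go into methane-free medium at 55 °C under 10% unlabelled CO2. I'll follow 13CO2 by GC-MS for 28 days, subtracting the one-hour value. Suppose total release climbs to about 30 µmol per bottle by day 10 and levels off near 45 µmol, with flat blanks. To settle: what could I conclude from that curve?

Your cells enter the wash nitrogen-starved and packed with glycogen. They may begin drawing on it as soon as methane disappears, but an hour or two of handling costs little against a release lasting weeks. Back at 55 °C, they need maintenance energy, and glycogen is their readiest supply. Carried-over labelled CO2 should equilibrate early and be removed by your one-hour subtraction, while the unlabelled CO2 limits refixation of the label they respire.

Their protein, RNA and lipid are labelled too, so could those be the main source? Each bottle holds about 1.6 mg of glycogen, or 59 µmol of carbon, against roughly 115 µmol in everything else. Your 45 µmol equals about three quarters of the glycogen. To supply it all from other material, the cells would have to burn around 40% of their remaining carbon while sparing their reserve, and supplying even half would take about 20%. Some turnover is likely, but that much is improbable in cells with so much storage polymer.

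You could conclude that SolV oxidises its own carbon when methane is withdrawn, averaging about 3 µmol per bottle per day for ten days and then slowing, with glycogen very probably the main fuel. The plateau fits the accessible reserve running low. The attribution rests on the carbon budget, so measuring glycogen at the start and end would establish its exact share, and regrowth on methane would show whether the cells remain viable at the plateau.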